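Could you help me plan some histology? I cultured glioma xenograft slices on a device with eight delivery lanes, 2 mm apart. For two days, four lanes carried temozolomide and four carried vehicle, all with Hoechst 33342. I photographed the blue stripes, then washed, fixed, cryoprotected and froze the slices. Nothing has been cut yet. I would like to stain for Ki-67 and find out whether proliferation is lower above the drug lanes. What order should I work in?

Image the Hoechst while the sections are still dry. It can remain in its lanes through fixation and cutting, yet spread to all nuclei on wetting, probably because leftover dye enters cells that are now all permeable. Staining first could erase your map, as could a quick preview in PBS.

1. Cut serial sections perpendicular to the lanes, and reserve some slides.
2. Bring the frozen slides to room temperature in a closed container with desiccant to guard against condensation. Air-dry them in the dark.
3. Image each whole section with no buffer, mountant or coverslip, recording Hoechst and the tissue outline. Before adding liquid, confirm that you can see the lanes and the labeled delivery surface, and that the bands match your photograph and the 2 mm spacing.
4. Stain the same section for Ki-67, or its neighbor if necessary. DAPI is fine now. If a slide gets wet too early, take its map from an adjacent dry section.
5. Align the stained image to the dry one using edges, holes and tears. Never align on Ki-67, since that would build the expected answer into the result.
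6. Mark lane centers on the dry image and transfer them. Draw strips of equal width and depth, making sure that alignment error is much smaller than their width.
7. Divide Ki-67-positive area by tissue area in each strip, and compare drug lanes with vehicle lanes.

Do not count the gaps as untreated, because reagents can travel hundreds of micrometers in two days. Test your spacing by delivering the highest dose through an isolated lane and measuring how far the response extends. To measure dye penetration itself, freeze a separate slice promptly without fixation.

The spreading is a qualitative observation, with its speed and mechanism untested. Check your material by imaging one spare section dry and again wet.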